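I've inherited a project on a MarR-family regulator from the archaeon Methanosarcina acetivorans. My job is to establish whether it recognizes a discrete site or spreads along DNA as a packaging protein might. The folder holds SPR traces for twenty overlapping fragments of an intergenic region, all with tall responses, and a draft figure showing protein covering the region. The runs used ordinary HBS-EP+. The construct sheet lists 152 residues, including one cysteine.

First I need to repeat the screen with pre-reduced protein and fresh 1 mM DTT in the running buffer and every dilution. I'll change nothing else. Reaching for salt, competitor or less protein now would muddy the comparison.

My reason is that cysteine. Without reductant it could tie one dimer to another, and because SPR senses mass, linked dimers could make every fragment look well covered. These traces cannot yet support the draft figure.

I'll put both runs on one scale by dividing late, reference-subtracted signals by the single-dimer ceiling: DNA capture response × (dimer mass/fragment mass) × 0.78. Ratios well over one would suggest multimers or multiple sites.

If just a few fragments survive reduction, oxidation was probably hiding a discrete site. I'll then run 10, 100 and 1,000 nM with unrelated DNA, and trim and align the positives. Otherwise I'll look into electrostatics, aggregates and surface sticking.

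The evidence for this effect comes from one repressor, so mine could differ. I'll compare reduced, untreated and peroxide-treated aliquots by mass photometry to see whether reversible larger species form.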